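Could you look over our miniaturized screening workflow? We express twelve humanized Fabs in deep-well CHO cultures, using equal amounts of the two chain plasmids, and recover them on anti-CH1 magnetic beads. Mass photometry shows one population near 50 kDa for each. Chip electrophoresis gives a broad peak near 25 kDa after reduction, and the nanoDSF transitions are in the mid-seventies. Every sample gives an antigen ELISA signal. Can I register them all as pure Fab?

Hold off until you have measured which chains are paired. Certain humanized heavy chains evade retention by the chaperone BiP and leave the cell as disulfide-linked homodimers, despite co-transfected light chain. A dimer of Fd, the VH-CH1 chain, sticks to your beads and has a Fab-like size and melting point. Mass photometry cannot resolve so small a mass difference, and an ELISA can be positive when much of the protein is inactive. Here is my plan.

1. Run non-reduced intact LC-MS on every candidate, because the behavior depends on sequence. This is the deciding measurement. Compare each spectrum with calculated Fd–light, Fd–Fd and light–light masses, deducting 2 Da per disulfide and accounting for modifications.

2. Add wells transfected with each Fd plasmid alone, and process them with the same beads. Abundant, clean dimer flags a susceptible chain and supplies reference material. It does not measure contamination in the co-transfected well.

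3. Wherever Fd–Fd appears, find a separation that resolves the reduced chains, calibrate their responses, and measure the molar Fd:light ratio, R. Provided only Fab and Fd dimer are present, the dimer fraction is (R−1)/(R+1). A ratio of 1.5 would mean 20% dimer.

4. Re-express affected candidates with more light-chain plasmid. A fivefold excess is worth trying, although support for that figure is limited and comes from full-length IgG. Light-chain affinity beads ought to remove the dimer too, but that is an inference you would need to verify. If the trouble persists, consider mutating interface residues in heavy-chain CDR2 or CDR3.

5. Repeat the intact mass and binding measurements after any change.

Many of your candidates may be fine, but CDR3 length or charge cannot clear them. Until the spectra arrive, register each as consistent with Fab, Fd homodimer or a mixture.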